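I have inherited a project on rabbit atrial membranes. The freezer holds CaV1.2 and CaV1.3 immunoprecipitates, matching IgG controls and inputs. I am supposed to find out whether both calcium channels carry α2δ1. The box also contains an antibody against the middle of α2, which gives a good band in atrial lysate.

That lysate band cannot tell me whether each channel's α2δ1 is detectable. The antibody might miss one pool, perhaps through different glycosylation, and make shared binding look selective. I need rabbit-reactive antibodies to the α2 N terminus and δ1. I will split each reduced eluate across one blot per antibody, alongside input and IgG. Both new signals reproducibly above IgG will mean association, while a negative requires every probe blank despite good channel capture. The precedent is slim and concerns NMDA receptors, so comparing probes will show whether it applies here.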